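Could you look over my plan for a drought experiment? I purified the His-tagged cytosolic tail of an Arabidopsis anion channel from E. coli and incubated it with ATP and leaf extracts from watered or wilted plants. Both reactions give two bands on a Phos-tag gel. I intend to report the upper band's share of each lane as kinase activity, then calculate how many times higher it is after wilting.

First find out whether that upper band predates the reaction. E. coli can phosphorylate a recombinant protein that has no kinase domain, which would inflate both readings and shrink your fold difference. Evidence on how often this happens is thin, so test each preparation.

1. Run the tail alone, with and without alkaline phosphatase, on Phos-tag and ordinary gels. A slow band that appears only with Phos-tag and fades with phosphatase indicates existing phosphate. If there is none, go to step 4.
2. Unless your kinase needs a priming phosphate, treat the batch with alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂ at 37 °C until that band stops declining.
3. Repurify on Ni-NTA to remove the phosphatase, which must lack a His tag. Dialyze into kinase buffer without phosphate or EDTA, and recheck the bands.
4. Repeat both assays with this batch, including no-extract controls and complete reactions stopped at time zero.
5. Calculate f = upper/(upper + lower), and compare f(end) − f(zero) between watered and wilted samples on one gel.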